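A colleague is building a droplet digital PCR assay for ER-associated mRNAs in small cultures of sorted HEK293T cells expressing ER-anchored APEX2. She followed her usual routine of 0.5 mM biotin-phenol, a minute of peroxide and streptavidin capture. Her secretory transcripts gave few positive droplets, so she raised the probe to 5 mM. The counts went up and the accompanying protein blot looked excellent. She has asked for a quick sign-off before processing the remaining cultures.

She was right to suspect the dose, but she should repeat the pilot with 5 mM biotin-aniline. Either probe recovers more RNA at 5 mM than at 0.5 mM. With biotin-phenol, however, off-target capture rises substantially, while biotin-aniline keeps its spatial selectivity and has little toxicity by itself. Digital PCR counts wrongly tagged molecules as faithfully as correctly tagged ones, and neither target counts alone nor a protein blot can expose the problem.

She should preincubate for 30 minutes at 37°C, pulse with 1 mM peroxide for 10 seconds, then quench and extract without delay. A parallel culture should receive 0.5 mM biotin-aniline, and nuclear XIST should join her panel.

For each transcript, recovery is the number of copies in the whole eluate divided by the number that entered the pulldown. I would sign off once the higher dose improves secretory mRNA recovery without lowering the secretory-to-XIST recovery ratio. Direct support for the dose effect comes from the L242F enzyme variant, so her own gain may differ.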